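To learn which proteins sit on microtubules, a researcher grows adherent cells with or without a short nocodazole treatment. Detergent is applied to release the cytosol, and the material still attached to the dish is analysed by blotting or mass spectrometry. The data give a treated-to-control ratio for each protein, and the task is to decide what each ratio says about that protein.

The usual approach attributes every change to microtubule loss, which wrongly assumes that the rest of the residue ignores the drug.

**1. What does a change actually measure?**

It measures gain on other retained structures, including nuclei, minus loss from microtubules. Thus tubulin falls while dynein, dynactin, BICD2 and LIS1 can rise, apparently by accumulating at the extraction-resistant nuclear envelope.

**2. How should the ratios be read?**

First confirm depletion of tubulin and either EML4 or MAP4. Do not use dynein to correct loading or to prove that treatment worked. Calculate normalised log2(nocodazole/vehicle) across replicates. Negative values suggest microtubule association, while positive values suggest relocation, particularly when shared across a complex. A zero or positive value cannot rule out binding.

**3. How can the destination be established?**

Stain treated and control cells, both unextracted and extracted, and look first for a nuclear rim that persists after detergent. This check matters because the fractionation pattern rests on one human cell line, the movement of some partners is inferred, and cell-cycle stage may affect it.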